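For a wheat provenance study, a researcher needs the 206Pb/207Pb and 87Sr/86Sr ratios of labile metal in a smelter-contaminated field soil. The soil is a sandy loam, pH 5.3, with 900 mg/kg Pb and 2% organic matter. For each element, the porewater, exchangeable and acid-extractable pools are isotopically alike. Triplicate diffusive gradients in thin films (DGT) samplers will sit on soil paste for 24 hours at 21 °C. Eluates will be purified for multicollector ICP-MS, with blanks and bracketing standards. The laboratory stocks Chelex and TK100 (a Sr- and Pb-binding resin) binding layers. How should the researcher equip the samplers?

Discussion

The samplers must collect enough of both elements without altering their ratios. Chelex binds Pb strongly, but holds Sr weakly, especially at pH 5.3 with calcium and magnesium competing. TK100 uses a crown ether that retains both, so the issue is whether anything in this soil makes a single TK100 layer inadequate.

First, consider whether the heavy Pb contamination could crowd out Sr. The resin prefers Pb, but most of the 900 mg/kg is bound to solids. A standard sampler clears the equivalent of roughly 20 mL of solution in a day, so even an assumed 1 mg/L in porewater would deliver only about 20 micrograms, or 0.1 micromole. That is unlikely to exhaust the layer. Calcium competition could reduce Sr uptake, which would matter for calculating a concentration, but only ratios are wanted. At an assumed 100 micrograms per litre, even partial uptake should supply hundreds of nanograms of Sr, enough for multicollector measurement.

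Second, consider whether the sampler could draw on the wrong pool. Depleting the porewater releases metal from the solid phase, and smelter Pb often differs isotopically from geological Pb. Here, however, porewater, exchangeable and acid-extractable pools are alike for each element, so the depth of that depletion cannot appreciably shift the result. A second resin would sample the same signature.

Third, consider fractionation during diffusion, binding or elution. Any mass-dependent shift in 87Sr/86Sr is removed by the usual internal normalization to 88Sr/86Sr. Lead has no equivalent internal correction, but fractionation between masses 206 and 207 should be tiny beside the differences used for provenance. The planned purification deals with rubidium and matrix, while blanks and bracketing standards cover contamination and instrumental bias.

The researcher should fit each of the three samplers with one TK100 binding layer behind the standard diffusive gel and filter, and recover both elements from it. This is very likely to give both ratios reliably, with no need for parallel Chelex samplers or stacked layers.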